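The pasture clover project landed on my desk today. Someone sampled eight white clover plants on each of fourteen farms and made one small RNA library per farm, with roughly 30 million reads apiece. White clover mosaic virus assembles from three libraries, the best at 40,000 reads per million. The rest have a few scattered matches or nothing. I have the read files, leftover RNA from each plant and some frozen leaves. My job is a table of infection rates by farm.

My first thought is that 40,000 divided by eight is 5,000 reads per million, so one infected plant should stand out anywhere. But that assumes infected clovers all yield similar amounts of viral small RNA. Yield depends on virus abundance and on how actively the plant silences it, and it can vary by orders of magnitude. One of my eleven quiet farms could have all eight plants infected. Even the best library only proves that one is.

So the leftover extracts are what will fill this table, and I must keep them separate.

I'll start with a candidate list drawn from all the contigs and earlier local surveys, making sure my database has recently described viruses from this region. Next I'll map each library to each candidate, noting contigs, coverage and reads per million, which is mapped over total reads times a million. Any two of a contig, more than 200 reads per million and more than 60% coverage earns a flag. Unflagged pools stay in play.

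The essential job is RT-PCR for every candidate on all fourteen pools. I'll compare primers with our assemblies so local variants amplify, run positive and negative controls, and sequence the products in case a clover transcript gives a convincing band. For surprising positives, I'll re-extract from the frozen leaves.

Wherever a pool amplifies, I'll test its eight plants singly and report positives over plants tested, with an exact binomial interval. Strictly, that counts plants carrying viral RNA, without proving replication.

If the methods conflict, I'll plot read lengths. Plentiful 21–22-nucleotide reads across the genome would support active silencing, but a sparse mixture or a 24-nucleotide peak wouldn't justify dismissing a positive. Old infections might be weakly silenced, though that explanation is unproven.

Until then, eleven rows will read "not detected by small RNA sequencing; number infected undetermined," with no zeros and no intervals.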